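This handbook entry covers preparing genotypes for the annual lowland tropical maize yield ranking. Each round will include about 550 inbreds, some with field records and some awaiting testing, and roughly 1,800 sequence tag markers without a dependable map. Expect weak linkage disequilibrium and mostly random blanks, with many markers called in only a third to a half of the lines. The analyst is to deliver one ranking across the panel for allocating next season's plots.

A quick masking test may suggest that imputation is useless and that marker means will do. That conclusion can cost real accuracy. In this kind of maize, random forest can show a median per-marker R² near zero while predicting grain yield about 30% better than means. The gain varies and can be small, but it is greatest under heavy missingness, where recovery looks worst.

1. Retain markers with up to about 70% missing. Doing so nearly always beats cutting back to a couple of hundred well-called markers or fewer.
2. Remove phenotypes from the input, so that yield cannot leak into the genotypes. Tested and untested lines may share one file, which is workable although not shown to be better than separate runs.
3. Put each marker's mean in its gaps to give the forests complete predictors. This alone would suffice if no marker exceeded about 20% missing.
4. Visit markers from most to least complete. For each, fit a random forest regression of 100 trees to the observed calls, using all other markers, and write the trees' average into the gaps. Keep the decimals, since rounding turns uncertain estimates into firm calls.
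5. After every pass, compute sum((new − old)²)/sum(new²) from the current and preceding matrices. The first increase signals that the values have stopped settling, so save the preceding matrix. Otherwise end after pass ten.
6. Book hours to days of processor time. When the schedule cannot allow that, use expectation maximization or nearest neighbors across markers, which run far faster and usually predict about as well. Cross-validating the number of neighbors can use up that method's time saving.
7. Label the output as being for prediction only, because a good yield model does not validate individual genotypes.
8. Fit ridge regression to the lines with field records and issue the ranking from the imputed matrix. Do not revert to means because masked-call R² is low.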